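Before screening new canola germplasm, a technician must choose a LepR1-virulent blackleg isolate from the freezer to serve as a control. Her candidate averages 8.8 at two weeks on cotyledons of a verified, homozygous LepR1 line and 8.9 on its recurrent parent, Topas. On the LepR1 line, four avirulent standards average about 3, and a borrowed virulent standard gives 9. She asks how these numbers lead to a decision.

Compare the candidate's two scores: 8.8 is practically 8.9, so accept it as virulent. The reasoning starts from the two ways a large lesion can form on a plant carrying the gene. Either the isolate escapes recognition, or the host background mounts too weak a response after recognising it. The second route matters in hosts such as Westar-derived lines and calls for retesting. This line's parent is Topas, and its restriction of all four avirulent standards confirms a strong response. That leaves escape from recognition, and she can use the isolate without another assay.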